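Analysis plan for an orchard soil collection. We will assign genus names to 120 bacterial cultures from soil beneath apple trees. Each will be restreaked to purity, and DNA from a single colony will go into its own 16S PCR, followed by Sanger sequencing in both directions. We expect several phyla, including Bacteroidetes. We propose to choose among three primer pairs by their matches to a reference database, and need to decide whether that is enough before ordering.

Primers will be chosen by predicted match. That criterion can mislead in community profiling, where a group's portion of the reads depends on how it amplifies against other templates. With forest soil DNA and 53°C annealing, for instance, Bacteroidetes look poorly covered by 967f/1391r but are more prominent in the reads than qPCR indicates. Such surveys need group-specific qPCR on the same extracts to reveal gains as well as losses.

Each of our tubes will hold one purified organism, leaving no community proportions to distort. A culture that amplifies modestly will receive the same name as it would if it amplified strongly, provided the trace is readable.

1. We will align the three pairs against reference sequences from the expected phyla and tabulate mismatches. Those at the 3′ end will count most heavily against a pair, since they impair extension and can leave a culture without product.

2. Among pairs that match broadly, we will prefer the longest amplicon that two Sanger reads can span with overlap.

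3. Each PCR batch will include a known positive and a no-template control. Products showing one band of the expected size will be cleaned and sequenced.

4. We will trim poor-quality ends, assemble the two reads and compare each consensus with curated type-strain sequences. Where genera cannot be distinguished, we will report the family.

5. Cultures giving no product will be re-extracted and, if necessary, amplified with the second-ranked pair. Mixed traces will prompt restreaking, with the caveat that differing 16S copies within one genome can also produce them.

6. Results will be reported as identities of cultures, without inferring their abundance in the orchard.

Neither qPCR nor a mock community is needed for these identifications. We will order the pair that ranks first on database match and usable length.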